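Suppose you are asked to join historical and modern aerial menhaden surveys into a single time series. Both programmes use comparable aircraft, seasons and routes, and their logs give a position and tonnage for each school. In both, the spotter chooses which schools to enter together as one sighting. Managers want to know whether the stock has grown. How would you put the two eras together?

Each logged sighting comes from seeing fish and then drawing a boundary around them. If spotters draw wider boundaries farther out, sightings dwindle with no tonnage lost, and separate detection corrections could manufacture a change between eras. Bluefin surveys do show dwindling sightings with nearly level totals.

So first plot total schools and tonnage against distance for each era. Declining totals call for a narrower range or a detection model. Where both eras are level, build your first series as a relative index, using tonnage per area within one common strip.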